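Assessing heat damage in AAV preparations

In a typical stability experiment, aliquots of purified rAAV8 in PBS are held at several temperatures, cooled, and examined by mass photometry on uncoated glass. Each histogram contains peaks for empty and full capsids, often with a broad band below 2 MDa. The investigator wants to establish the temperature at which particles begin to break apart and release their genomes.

Interpret the broad band only after examining the negative masses. Intact capsids repeatedly bind and leave glass, and these contacts are thought to produce spurious small events. A blank contains no capsids and misses them. An unheated control also misleads, because heating above about 60°C makes VP1/VP2-containing capsids adhere and suppresses the background. VP3-only capsids continue to detach and can seem more damaged.

For each condition, plot the signed histogram and compute U = unbinding/(binding + unbinding) from mirrored capsid windows. Suspect background when counts within 2 MDa on either side of zero rise and fall with U. Subtracting the negative side is not an established correction. Report fragments only if sedimentation velocity at 230 and 260 nm confirms slower material.

Real DNA may appear near 0.7–1 MDa, so measure with and without nuclease. An increase in empty/(empty + full) can reflect selective loss of full particles, and it supports ejection only with verified empty-free starting material or an internal standard. Repeat these checks whenever the serotype, buffer or surface changes.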